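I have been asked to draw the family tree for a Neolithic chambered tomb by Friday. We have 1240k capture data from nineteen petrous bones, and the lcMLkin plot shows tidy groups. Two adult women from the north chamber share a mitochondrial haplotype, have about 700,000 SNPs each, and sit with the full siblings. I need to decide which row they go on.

Before choosing, I'll look along their chromosomes. Even at this coverage, lcMLkin can overestimate k0, the unshared fraction, and group a mother and daughter with siblings. I'll impute each woman separately with GLIMPSE and run ancIBD. A few huge segments covering nearly all the autosomes mean parent and child, while more pieces covering three quarters mean sisters. I'll also plot windowed pseudo-haploid mismatch rates. Parent and child stay near 0.75 of the unrelated rate, whereas sisters move among 0.5, 0.75 and 1. If both checks agree, they outrank k0. Otherwise I'll write "first degree, type unresolved."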